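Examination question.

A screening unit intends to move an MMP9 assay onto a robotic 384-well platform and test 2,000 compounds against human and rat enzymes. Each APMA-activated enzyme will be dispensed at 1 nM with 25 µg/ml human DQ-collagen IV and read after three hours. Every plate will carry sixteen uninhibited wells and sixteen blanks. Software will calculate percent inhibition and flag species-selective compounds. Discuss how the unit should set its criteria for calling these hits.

Model answer. The analysis presumes that one substrate gives a working signal with enzymes of different origin. That must be established pair by pair, because an enzyme may ignore something that its counterpart in another species digests. Percent inhibition divides by the gap between uninhibited and blank wells, so without cleavage, tiny fluctuations become enormous percentages.

The human plates should have an adequate gap. The rat plates might not, in which case the software would flag spurious selectivity in either direction, whatever the threshold. The grounds for suspicion come from mouse MMP9, and are both limited and unexplained, so the rat enzyme needs its own test.

At 1 nM, human MMP9 reproducibly digests human DQ-collagen IV, but active mouse MMP9 reportedly stays at the blank. The first criterion must therefore be that each enzyme's uninhibited signal clearly exceeds background. Before using any compounds, run a control plate with both enzymes on collagen for three hours and on 25 µg/ml DQ-gelatin for 30 minutes. If rat enzyme cleaves only gelatin, as expected of mouse, screen both species on gelatin within their linear ranges, and set hit thresholds from the variation in those controls.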